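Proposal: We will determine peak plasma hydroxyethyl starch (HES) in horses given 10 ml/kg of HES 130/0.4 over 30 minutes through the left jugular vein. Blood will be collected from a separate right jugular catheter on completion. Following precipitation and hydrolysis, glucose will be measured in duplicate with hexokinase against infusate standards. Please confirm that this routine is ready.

Review: Carryover from the infusion line would be most readers' concern, but your separate catheter deals with it.

Mine is that a reagent specific for one form must represent a whole population that the body has had time to alter. Variants lacking the recognised feature drop out of such totals. Thus common antibodies to the adhesion protein vinculin fail to stain a phosphorylated pool in developing mouse heart, possibly owing to altered shape.

Your assay misses hydroxyethylated glucose. If its proportion climbs above the infusate's, you will understate peak exposure.

Half an hour is long enough in pigs given HES 130/0.42. Most of the climb is complete as infusion ends, probably through selective breakdown and clearance, and total-glucose assays read some 15–30% higher from then through four hours. Your species and product may differ, so please check without borrowing that figure. Run both hexokinase and o-toluidine, which detects either form, on each hydrolysate. They should agree on ice-cold spiked plasma processed immediately. Do not require agreement in the first infused sample, and report its o-toluidine value as the peak.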